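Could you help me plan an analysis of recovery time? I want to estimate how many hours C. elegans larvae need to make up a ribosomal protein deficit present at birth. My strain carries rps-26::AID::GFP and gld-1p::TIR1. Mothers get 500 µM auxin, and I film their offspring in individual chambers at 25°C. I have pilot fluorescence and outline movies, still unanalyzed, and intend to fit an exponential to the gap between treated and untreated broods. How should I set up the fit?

Rebuild the strain with sun-1p::TIR1 before fitting anything. A recovery time requires a starting deficit, and gld-1p may give you none, even if you go up to 1 mM auxin. Your exponential would then describe noise. Support for this driver choice is limited, so check your pilot's hatching frames for a deficit while the cross proceeds.

1. Make both loci homozygous. The sun-1p driver works in the germline and early embryo.
2. Grow mothers auxin-free to L4, then give 250 µM IAA for 24 hours at 25°C. Leave some sisters untreated.
3. Load 1.5- to 2-fold embryos into auxin-free chambers with plenty of food, and film at 10-minute intervals.
4. Calculate background-subtracted fluorescence per area, aligning animals at hatching. Define the deficit as D(t) = 1 − treated mean/control mean.
5. Once D(0) is about 0.10-0.15, fit D(t) = D(0)exp(−t/τ) and inspect the residuals, since recovery need not be exponential.

Concentrate on L1, when most of the gap closes. Growth should start out slower and catch up alongside fluorescence.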